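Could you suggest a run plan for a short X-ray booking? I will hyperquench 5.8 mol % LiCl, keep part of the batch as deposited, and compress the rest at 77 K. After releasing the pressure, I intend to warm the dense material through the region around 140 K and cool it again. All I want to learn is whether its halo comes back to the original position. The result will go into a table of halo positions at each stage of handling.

An amorphous halo arises from the typical spacings between neighboring molecules, so it moves when compression packs the glass more tightly and moves back as the glass expands. Trouble comes when that movement, together with an exotherm, is taken as proof of an abrupt switch between two amorphous forms. Your composition can give both while apparently just relaxing. Labs differ in their results on this, so anyone claiming a mechanism should check their own pressure-annealed glass for a separate, lower glass transition and follow diffraction during warming.

You are asking only where the halo finishes. End states answer that whichever path the glass takes, so use the ordinary comparison.

1. Calibrate the diffractometer and measure the empty holder. Keep the geometry and measuring temperature the same for all patterns.

2. Load the uncompressed portion under liquid nitrogen and record its pattern. This defines the original position.

3. Load the compressed portion just as cold and record the dense state, so that you know how far compression has moved the halo.

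4. Warm that portion just through the change near 140 K, going no further so as to avoid crystallization. Note the heating rate, highest temperature and time spent there.

5. Cool to the measuring temperature and record the final pattern. Inspect it for sharp ice reflections that could distort the fit.

6. Subtract the background and fit every halo over the same range with the same function. Use repeat loadings to estimate the uncertainty in position.

7. Subtract the original position from the final one, and compare the difference with its uncertainty.

Enter all three positions in your table along with the warming conditions. If the first and last agree within uncertainty, state that the halo returns, and otherwise give the remaining offset. Go ahead with the booking as planned.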